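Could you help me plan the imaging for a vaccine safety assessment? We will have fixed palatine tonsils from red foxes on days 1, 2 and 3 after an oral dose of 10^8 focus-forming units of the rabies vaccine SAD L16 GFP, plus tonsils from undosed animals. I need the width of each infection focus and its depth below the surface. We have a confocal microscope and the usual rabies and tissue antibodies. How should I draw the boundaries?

Most people would trace around the green patch, but that could make a focus look too small. In this material, some cells stain for rabies nucleoprotein (N) without detectable GFP fluorescence. The balance also appears to move toward N on days 2 and 3, although that rests on images rather than counts. Any such cells at the edge or base of a focus would fall outside your outline.

1. Stain for N in a channel well separated from GFP, and add a nuclear stain.
2. Image all three days and the undosed tonsils with identical settings. Set both thresholds from the undosed tissue.
3. Search in the N channel and mark every positive cell as a candidate, green or not. This step matters most, because it determines which cells can contribute to a boundary. It is workable, though not proven more accurate than searching by GFP.
4. Record each cell's position and, separately, its GFP status. Treat green as a provisional sign of active viral gene expression.
5. Plot the densities of double-positive and N-only cells by day, along with the N-only fraction, which is N-only cells divided by all N-positive cells. Measure width and depth with and without the N-only cells.
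6. If those cells are common or increasing, add epithelial and phagocyte markers, and look for intact cell outlines and inclusions.

The last step protects you from exaggerating depth. A deep N-only signal might be a dead remnant or a phagocyte carrying antigen. An intact epithelial cell with inclusions has been infected, even if replication has since stopped.

If N-only cells stay rare, use the green outlines. Otherwise, draw the boundaries by N where the cells are intact epithelium with inclusions, and report phagocytes and debris separately from the focus dimensions.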